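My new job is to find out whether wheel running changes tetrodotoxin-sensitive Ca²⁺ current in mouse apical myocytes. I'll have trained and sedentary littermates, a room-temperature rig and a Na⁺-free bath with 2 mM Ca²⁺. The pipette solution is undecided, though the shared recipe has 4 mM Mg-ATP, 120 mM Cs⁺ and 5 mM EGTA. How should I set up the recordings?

Whatever cation fills the pipette will outnumber the ion I care about some sixty to one. At such odds, "nearly inert" may not be enough, since a slight action gets multiplied by abundance. I think of iodixanol, added to collagen purely for optical clarity, which stops it gelling.

What else does Cs⁺ do, besides block K⁺ channels? It is known to pass slightly through Na⁺ channels, here outward. Tetrodotoxin stops both that and the Ca²⁺ influx, so my subtraction would give their sum. In apical cells the efflux can hide the influx entirely. I could decide that there was no current for training to change.

K⁺ permeates too, so I need an impermeant cation. I'll use 150 mM N-methyl-D-glucamine with the same Mg-ATP and EGTA, titrated to pH 7.3 with HCl, and keep Cs⁺, K⁺ and Na⁺ out of every salt and titrant. In both groups I'll hold at −100 mV, step from −90 to −25 mV, and subtract traces in at least 10 µM tetrodotoxin.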